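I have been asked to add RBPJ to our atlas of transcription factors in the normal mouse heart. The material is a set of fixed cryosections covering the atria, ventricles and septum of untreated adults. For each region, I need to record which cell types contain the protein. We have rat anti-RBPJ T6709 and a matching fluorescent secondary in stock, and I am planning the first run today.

My question concerns presence, so I need a total-RBPJ antibody such as rabbit D10A4. T6709 apparently reports Notch activation, and in quiet myocardium it would have me marking cells that contain RBPJ as negative. I will pilot D10A4 at 1:300 overnight at 4°C, with and without retrieval, looking for nuclear signal in myocytes and non-myocytes. The distinction rests mostly on chromogenic staining, and labs disagree about it, so I will also compare both clones on neighboring cryosections, using injured heart to verify that our T6709 works.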